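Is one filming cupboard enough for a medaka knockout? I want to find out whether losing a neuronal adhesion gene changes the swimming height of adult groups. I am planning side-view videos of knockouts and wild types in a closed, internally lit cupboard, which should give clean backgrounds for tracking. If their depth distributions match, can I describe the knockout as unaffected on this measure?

That would only support a statement about medaka in your cupboard. Adult zebrafish show why the distinction matters. Shoals of nrxn2 mutants stay low in an exposed tank, but enclosure reduces or removes the phenotype, conceivably by making them less anxious. In nrxn1 mutants, enclosure brings out swimming near the surface. Wild types give no sign of either effect. Whether your medaka share this sensitivity is something your design should settle.

Add sessions with the same transparent tank, holding the same depth of water, standing uncovered in mid-room. Ceiling lighting of about 400 lux is workable for zebrafish, and a light panel 40 cm behind the tank provides tracking contrast. Start with around four new groups per genotype in each location, and measure occupancy of the top, middle and bottom thirds.

Count each group once in the analysis, test whether the genotype difference depends on location, and publish both comparisons. Book both sets of sessions, and reserve "unaffected" for confidence intervals that exclude a biologically important difference in each.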